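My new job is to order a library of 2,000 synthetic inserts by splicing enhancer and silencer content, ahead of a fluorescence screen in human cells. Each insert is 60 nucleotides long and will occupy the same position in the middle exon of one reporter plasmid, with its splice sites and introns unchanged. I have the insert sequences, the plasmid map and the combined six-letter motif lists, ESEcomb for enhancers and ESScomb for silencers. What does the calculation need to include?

Ordinarily I would measure motif coverage in the exon alone, and the flaw in that is that it ignores the introns. This costs accuracy when separating human internal coding exons from unused intronic look-alikes across the genome. Real exons tend to have more enhancers and fewer silencers, with the reverse in their flanks. There I would want (De − Di) / max(De, Di), where De and Di are the fractions of exon and flanking positions covered by motifs.

Does that buy me anything with this library? Every insert goes between the same two introns, so each list gives a single Di for all 2,000 constructs. With Di fixed, the formula only rescales De, and no insert can overtake another. That follows from the arithmetic, however the splicing machinery reads the sequence.

I'll therefore assemble each complete middle exon, so that motifs spanning the cloning junctions count, and trim 3 nucleotides from each end. Then I'll calculate sense-strand coverage for each list and send off the two exon-only rankings.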